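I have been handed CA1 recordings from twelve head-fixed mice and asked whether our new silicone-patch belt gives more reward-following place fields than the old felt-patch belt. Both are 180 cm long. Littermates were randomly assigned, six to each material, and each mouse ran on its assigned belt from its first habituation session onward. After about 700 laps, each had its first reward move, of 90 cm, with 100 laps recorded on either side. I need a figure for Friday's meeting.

A hasty comparison of an old belt with a new one can credit the belt with an effect of coming second. That happens when mice learn the task on one belt and then transfer, because CA1 may become mostly goal-referenced in the second environment and stay so despite matched training. Support for this is thin and labs disagree, so in a transfer experiment I would check by retesting after equal laps.

These mice never transferred, though. The silicone belt is new only to us. Every animal was tested in its first environment, with equal training and no previous reward move, so order cannot explain a group difference. The ordinary comparison is right.

For cells with reliable fields in both blocks, I will convert the peak shift Δ to d = min(|Δ|, 180 − |Δ|). If fixed-reward shifts fall to chance near 15 cm, then d ≤ 15 is space-referenced, d ≥ 75 is goal-referenced, and the rest are intermediate. I will plot all three fractions per mouse and compare the groups directly.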